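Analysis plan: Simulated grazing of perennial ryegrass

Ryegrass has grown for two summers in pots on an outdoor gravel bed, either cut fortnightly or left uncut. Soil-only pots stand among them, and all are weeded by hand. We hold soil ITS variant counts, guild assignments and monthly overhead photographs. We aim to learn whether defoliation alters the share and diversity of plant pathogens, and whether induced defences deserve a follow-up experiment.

We will establish whose pathogens respond before considering defences. The guild total includes parasites of any plant, and mosses survive hand weeding. A single moss parasite could therefore produce the entire cutting effect. Its absence from soil-only pots would settle nothing, as those pots offer different shade and moisture.

Each variant's contribution will be its uncut-minus-cut difference in mean relative abundance, divided by the same difference for the guild. Genera will be tested with negative binomial models and false discovery rate correction. We will confirm the leading contributors' identities and use published host records to class them as plausible ryegrass pathogens, generalists or specialists on other plants.

The decisive analysis will repeat the abundance and diversity models without the top contributor, and then without other plants' specialists. All effect sizes will be reported together. An effect that vanishes will be attributed to the omitted taxon, and will bear on ryegrass only if that taxon plausibly infects it.

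Because the moss explanation has little direct support, we will check any suspect against photographed moss cover and separately sequenced moss and grass.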